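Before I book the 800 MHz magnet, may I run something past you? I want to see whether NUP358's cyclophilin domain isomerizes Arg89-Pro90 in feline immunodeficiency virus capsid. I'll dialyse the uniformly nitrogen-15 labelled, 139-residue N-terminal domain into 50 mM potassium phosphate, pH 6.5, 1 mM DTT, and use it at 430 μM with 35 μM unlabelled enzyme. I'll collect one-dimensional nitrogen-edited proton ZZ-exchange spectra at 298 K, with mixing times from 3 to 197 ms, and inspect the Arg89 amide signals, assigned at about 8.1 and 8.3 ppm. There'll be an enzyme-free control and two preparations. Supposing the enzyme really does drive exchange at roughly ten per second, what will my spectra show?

Ten per second suits your mixing times, giving an exchange timescale near 100 ms. But nitrogen editing retains every labelled amide, so you'll have roughly 130 backbone signals, and 8.1–8.3 ppm is about their most crowded region. Probably a few dozen will overlap Arg89, even at 800 MHz. Its exchange peaks also share proton shifts with its direct peaks, so separating them needs the nitrogen dimension. Controls and repeats can't supply that.

I'd record 2D proton–nitrogen ZZ-exchange spectra and look for enzyme-dependent cis/trans cross-peaks. As planned, you'll see a crowded envelope fading through relaxation, nearly identical with and without enzyme, and no interpretable Arg89 exchange despite real catalysis.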